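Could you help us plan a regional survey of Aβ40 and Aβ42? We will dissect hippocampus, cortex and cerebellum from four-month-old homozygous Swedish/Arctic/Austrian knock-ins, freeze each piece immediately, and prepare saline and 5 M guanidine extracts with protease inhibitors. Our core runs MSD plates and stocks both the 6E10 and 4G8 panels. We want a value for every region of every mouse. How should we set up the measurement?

People usually fear degradation during a job like this, but prompt freezing and inhibitors should take care of it. Notice instead that your target is altered where one of the available detectors binds. That makes the other seem an automatic choice, yet an altered site can still be bound, and an intact one guarantees neither low background nor good access in an extract.

Arctic lies within the 4G8 epitope and outside that of 6E10. If you rejected 4G8 for that reason, you might record your poorest regions as undetectable when they could have been measured.

In fact, the 4G8 panel is said to be the more sensitive in young brain of your genotype. Support for this is slight, and nobody knows why or by how much, so put identical pooled extracts on both panels. Titrate from neat saline extract and from guanidine extract at 1:20, matching the guanidine in the standards, which is 250 mM at that dilution. For each peptide, favour the panel that stays quantifiable furthest down the series with acceptable linearity and spike recovery. Even the winner may read mutant peptide low, so use synthetic Arctic standards if your survey needs absolute amounts.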